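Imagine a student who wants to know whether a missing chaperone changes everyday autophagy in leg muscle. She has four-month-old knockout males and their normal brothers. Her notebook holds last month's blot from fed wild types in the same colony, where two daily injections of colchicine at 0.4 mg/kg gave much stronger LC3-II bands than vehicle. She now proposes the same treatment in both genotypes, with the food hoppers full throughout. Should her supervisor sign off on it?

The conventional design compares drug with vehicle in fed mice, and it can fail when the drug leaves LC3-II unchanged even in normal muscle. Two genotypes may then look alike simply because neither gave a signal. A rise is the usual outcome, but it is not seen in every laboratory, which is why you should test your own wild types first. After a flat result, you would seek approval to add animals fasted during treatment. You would leave the dose alone, as 0.6 mg/kg can prove lethal.

Now look at her notebook. Fed wild types from this very colony accumulated LC3-II, so that concern does not apply. Nor is she asking about induced autophagy, the other reason to withhold food. Her supervisor should sign.

She uses last month's variance to choose group sizes, injects intraperitoneally at 0 and 24 hours, and collects tibialis anterior at 48. She blots the genotypes together and normalizes to a loading control. Each genotype's basal flux is its colchicine mean less its vehicle mean, and the genotype-by-colchicine interaction tells her whether they differ.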